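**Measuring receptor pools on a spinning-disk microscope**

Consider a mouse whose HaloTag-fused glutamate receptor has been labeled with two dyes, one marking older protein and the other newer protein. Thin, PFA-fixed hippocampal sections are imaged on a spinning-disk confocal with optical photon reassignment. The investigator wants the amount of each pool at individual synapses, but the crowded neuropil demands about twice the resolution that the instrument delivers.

Move the sections straight from gel polymerization into pure water, leaving out any softening treatment. Conventional expansion microscopy uses protease or hot SDS at this point. However, each dye molecule is attached to the gel only through its protein, and digesting or denaturing that protein can let the dye escape despite its covalent bond to the tag. The size of this loss is unknown, but twofold expansion does not require taking the risk.

Nor is there a need to restrain swelling with PBS, which sacrifices resolution. Lightly anchored, intact tissue in the following high-acrylamide, low-acrylate gel only about doubles in water. Use the recipe as a whole.

1. Incubate sections for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. Shake on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO.
3. Set the gels in chambers for 1 hour at 37°C.
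4. Trim them and wash in pure water at room temperature, three times for 1 hour each.
5. Hold each flat in a glass-bottom well under a coverslip on four dabs of silicone grease. If it drifts, use wells coated with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
6. Image with a water objective, sampling finely enough for the instrument's resolution.
7. Register channels, segment synapses and subtract local background. Convert each dye to concentration using identically imaged standards.

Laboratories report mixed outcomes in water, and thick slices in other formulations can crack. Begin with a single section, inspecting it for damage and comparing landmark distances and summed, background-subtracted fluorescence before and after. Dilution alone makes voxels about eightfold dimmer. Shape measurements require separate validation of isotropy, while tougher tissue, heavier fixation or greater expansion may still require softening.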